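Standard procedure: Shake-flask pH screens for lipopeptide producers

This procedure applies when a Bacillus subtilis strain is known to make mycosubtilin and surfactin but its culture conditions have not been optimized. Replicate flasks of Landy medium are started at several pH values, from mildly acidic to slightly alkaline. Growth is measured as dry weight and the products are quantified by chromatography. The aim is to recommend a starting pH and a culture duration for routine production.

Lipopeptide titers can depend on the buffer itself as well as on pH. MES at 100 mM can leave roughly a sixth of the mycosubtilin obtainable with MOPS, so assigning buffers by pKa can unfairly penalize low pH.

1. Use only MOPS, at 100 mM (20.9 g/L free acid), tolerating slightly greater drift. Mixtures would expose every culture to MES.
2. Set each pH in complete medium at incubation temperature, then filter-sterilize. Include pH 6.5 as a promising candidate and an unbuffered control to help reveal suppression.
3. Move to a titrated reactor if pH 6.0 must be maintained, because MOPS buffers weakly there.
4. Check alternative buffers against MOPS at matching pH, since evidence across strains is thin. Resolve differences under pH control, with and without the alternative.
5. Follow pH, biomass and both products twice daily for three days, or longer while titers climb. Surfactin may arrive late, and mycosubtilin may decline.
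6. Judge pH and duration jointly by titer, specific productivity and product ratio, consulting the measured pH because flasks drift.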